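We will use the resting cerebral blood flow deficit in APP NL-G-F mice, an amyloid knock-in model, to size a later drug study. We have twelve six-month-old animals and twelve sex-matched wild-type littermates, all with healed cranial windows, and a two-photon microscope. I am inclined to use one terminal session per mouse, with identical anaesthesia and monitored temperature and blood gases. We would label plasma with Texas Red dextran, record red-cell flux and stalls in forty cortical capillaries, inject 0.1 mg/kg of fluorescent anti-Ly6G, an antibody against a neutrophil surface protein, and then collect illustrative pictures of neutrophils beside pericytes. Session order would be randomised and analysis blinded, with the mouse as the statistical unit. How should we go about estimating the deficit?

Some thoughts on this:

Anti-Ly6G is the step most capable of changing what you measure. Neutrophils plug capillaries in amyloid mice, and the antibody can release those plugs and improve flow, so even a labelling dose cannot be assumed inert. Given beforehand, it could shrink the deficit, although labs have reported mixed results on this. In your sequence, though, flux and stalls are recorded before injection, and the session is terminal, so neither rapid unplugging nor later neutrophil depletion can reach your estimate. The subsequent pictures are only illustrations.

Physiology can also drift while you work through forty capillaries, because anaesthetic depth, cooling and carbon dioxide all alter vessel tone. You are monitoring temperature and blood gases under identical anaesthesia, and randomised order prevents day-to-day changes from lining up with genotype. Your result will describe resting flow under that anaesthetic, which is the relevant quantity for a drug study run the same way. Healed windows avoid acute surgical inflammation, and both groups receive the same dextran.

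Stalls themselves come and go, so forty capillaries give only a rough stall frequency for any one mouse. At an illustrative two percent, you would see fewer than one per animal. Flux is measured in every vessel, however, and averaging forty reduces independent vessel-to-vessel noise about sixfold, making it the stronger basis for sizing.

That leaves variation between animals. With twelve per group, the standard error of the difference is about 0.41 between-mouse standard deviations, giving a 95 percent interval of roughly 0.85 on either side. That is useful precision for planning, and treating the mouse as the unit keeps it honest.

Use the single terminal session as you propose, as I am confident that the design is sound. Average the pre-antibody flux within each mouse, with stalled vessels counted as zero, and report the genotype difference as a percentage of wild type with its confidence interval. That estimate and the between-mouse variance are what you need to size the drug study.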